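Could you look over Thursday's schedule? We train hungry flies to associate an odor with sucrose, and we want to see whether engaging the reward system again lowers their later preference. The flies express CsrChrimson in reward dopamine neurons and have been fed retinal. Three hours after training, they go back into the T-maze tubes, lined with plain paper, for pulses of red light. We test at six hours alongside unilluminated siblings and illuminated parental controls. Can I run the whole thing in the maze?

Your second reward signal comes from directly activating dopamine neurons, so the maze is fine. Location matters when flies re-encounter actual sucrose, which weakens memory in unscented housing vials but leaves it intact in maze tubes. Loss driven by artificial activation does not share that requirement.

Go ahead as scheduled. Handle all groups alike, and score rewarded-odor choices minus other-odor choices, divided by the total. Average reciprocal sets, then compare the stimulated flies with both kinds of control. A drop confined to the stimulated experimental flies indicates reduced memory expression.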